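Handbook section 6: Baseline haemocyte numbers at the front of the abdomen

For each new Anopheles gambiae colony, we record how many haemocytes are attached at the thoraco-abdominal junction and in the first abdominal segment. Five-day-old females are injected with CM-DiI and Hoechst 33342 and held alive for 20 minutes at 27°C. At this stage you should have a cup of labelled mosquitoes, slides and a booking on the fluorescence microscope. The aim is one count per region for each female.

Flight muscle takes up CM-DiI once disrupted, and its glow hides nearby haemocytes, so dissected mounts undercount these regions.

1. Chill the female and leave her whole, because the dye stays selective while the muscle is undamaged.
2. Restrain her dorsal side up with the wings aside to clear the view. Do not squeeze the thorax, as this could injure fibres.
3. Count promptly through the cuticle, using fixed boundaries so that animals are comparable.
4. Postpone any dissection until the count is recorded, since fixing and rinsing cannot be relied on to prevent masking.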